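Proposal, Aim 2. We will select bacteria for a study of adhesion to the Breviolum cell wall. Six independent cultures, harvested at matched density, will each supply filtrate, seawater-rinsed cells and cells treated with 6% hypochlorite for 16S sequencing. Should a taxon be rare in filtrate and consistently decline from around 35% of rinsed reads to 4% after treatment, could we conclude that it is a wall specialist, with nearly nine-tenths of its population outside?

Review. Many readers will ask about variation between flasks, but six independent cultures cover that adequately. My concern is that susceptibility to a treatment is standing in for an observation of where something lives. Such a proxy misleads if the treatment acts beyond its intended boundary. It also misleads when an organism multiplies in one place but accumulates in another.

The boundary here is the algal wall. Hypochlorite may damage bacterial DNA behind it, although this has not been demonstrated. Alternatively, your taxon could replicate inside the alga and produce a more numerous infectious form that sits on the surface. Either effect would repeat in all six cultures, and you could build an adhesion project around an organism that grows only within its host.

The conclusion would therefore not follow. An intracellular symbiont of dinoflagellates can show a decline of just this size, as can an ordinary surface colonist. Please delete the nine-tenths estimate, since the ratio of two read shares does not measure the proportion inside, and no correction factor exists. Report both percentages and describe the taxon as closely associated, with its location unresolved. Before selecting it, budget for taxon-specific fluorescence in situ hybridization with an antisense control. Use orthogonal views of confocal stacks to distinguish bacteria on the wall from those beneath it, and confirm by transmission electron microscopy if you can.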